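A cell biologist who sees electrical resistance rise across a sheet of gut cells naturally assumes that the seals between them have tightened. Yet live yeast, even harmless ones, raise the reading for hours, possibly because the settling yeast obstruct current themselves. The rise can conceal seals that are actually opening.

The difficulty is a general one. Applying a treatment can move an instrument's reading by a route unrelated to the process under study, and an untreated comparison cannot separate the two.

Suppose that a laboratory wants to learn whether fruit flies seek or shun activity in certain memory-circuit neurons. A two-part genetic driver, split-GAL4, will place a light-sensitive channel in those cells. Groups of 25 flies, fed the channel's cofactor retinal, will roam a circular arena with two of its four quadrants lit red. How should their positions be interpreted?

Like the yeast, the light may shift the reading on its own account, and a head count, like resistance, records only the total. The analogy cannot supply the direction. That comes from limited evidence that flies with "empty" split-GAL4 drivers, built to target no neurons, can be attracted to red light. Nobody knows why. Such a pull could cancel a real aversion.

With yeast, the solution is a different measurement. Here the measurement can stay, provided that an even split is no longer assumed to be neutral. Cross both empty driver halves to the same channel stock, and alternate these controls with experimental groups, matching food, rearing and illumination. An empty conventional GAL4 driver is no substitute, as it may show no attraction. Calculate (lit − dark)/total for each group and compare genotypes. If controls were to score +0.2, a line scoring zero would have an effect of −0.2, indicating relative avoidance.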